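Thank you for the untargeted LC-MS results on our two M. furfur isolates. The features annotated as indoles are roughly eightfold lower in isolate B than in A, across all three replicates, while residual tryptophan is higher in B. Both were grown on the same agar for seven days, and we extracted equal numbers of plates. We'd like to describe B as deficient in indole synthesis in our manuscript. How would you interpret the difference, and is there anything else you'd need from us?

B accumulates fewer indoles under these conditions, but I wouldn't call it deficient yet. Equal plate numbers don't guarantee equal biomass, and poorer growth would explain both the lower indoles and the leftover tryptophan. I would need the following:

1. Please send dry weights or cell counts, from parallel plates if necessary, so we can normalise the signals.
2. Tell us whether the replicates were independent cultures.
3. Send the agar recipe. Plain Tween 80 agar with low tryptophan can make a capable producer look weak, so retest both on a second base, such as peptone-free mDixon with tryptophan.
4. If possible, harvest both isolates at days 7, 10 and 14, with uninoculated controls, to distinguish delayed from reduced production.
5. Choose the key indoles to confirm against standards, since the annotations are provisional.

If the gap persists after normalisation, over time and on both media, "reduced indole production" is justified. For now, write that "B showed approximately eightfold lower levels of putatively annotated indoles after seven days on this medium."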